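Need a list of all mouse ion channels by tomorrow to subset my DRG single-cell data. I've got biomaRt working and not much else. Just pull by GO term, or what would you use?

I'd use the IUPHAR/BPS Guide to Pharmacology list, which is curated, grouped by family and includes mouse gene identifiers. GO works for a first pass, but also brings in regulators and auxiliary subunits.

1. Download the targets and families CSV from the Guide to Pharmacology downloads page and keep the types vgic, lgic and other_ic. Expect roughly 300 genes.
2. Take the mouse symbols or MGI IDs and map them to Ensembl IDs with biomaRt, ideally using the release behind your count matrix.
3. Cross-check against GO:0005216, the ion channel activity term. In biomaRt, use the go_parent_term filter so that descendant terms are included, and skim the extra genes for channels worth adding.
4. Confirm that Scn9a, Scn10a, Scn11a, Trpv1, Trpa1, Trpm8, Piezo2, P2rx3 and Asic3 survive the match to your matrix. Check newer or debated channels, such as the Tmem63 and Tmc families, by hand.
5. Decide whether you want auxiliary subunits such as Scn1b and Cacna2d1, and give them their own flag. The curated list also includes aquaporins and connexins, which you may want to drop.

If the download gives you trouble, the GO pull plus half an hour of pruning is fine for tomorrow. Normalize and cluster on the full gene set before subsetting, so that library sizes and cell identities aren't determined by channels alone.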